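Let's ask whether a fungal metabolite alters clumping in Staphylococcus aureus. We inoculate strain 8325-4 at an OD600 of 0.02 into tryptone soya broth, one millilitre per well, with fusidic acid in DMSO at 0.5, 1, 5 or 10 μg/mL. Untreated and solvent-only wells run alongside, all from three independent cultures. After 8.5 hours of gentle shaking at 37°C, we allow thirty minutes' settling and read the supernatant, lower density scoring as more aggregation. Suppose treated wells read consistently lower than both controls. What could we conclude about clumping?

I can only read a clearer supernatant as more settling if the wells contained similar amounts of bacteria beforehand. Fusidic acid is a fungal metabolite, but it is also a potent antistaphylococcal antibiotic that blocks elongation factor G. Susceptible strains such as 8325-4 are inhibited at roughly 0.1 to 0.25 μg/mL, so even my lowest dose is probably above the MIC.

How much would that matter? Starting at 0.02, the controls should reach an OD of roughly one or more in 8.5 hours, while treated wells will stay near the inoculum. That could give a difference of tens of times with no change in clumping. The solvent control only tells me that DMSO isn't responsible.

I could therefore conclude nothing about clumping, and the lower readings would most likely reflect growth inhibition. I would repeat with doses below a measured MIC, read each well both after settling and after thorough resuspension, and compare the fraction settled at similar total densities. Alternatively, I could briefly expose grown, density-matched cells to the drug. In either case I would confirm clumps by microscopy.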